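A set of filaments for testing touch on a rat's paw may end at 15 g. The chin of a feeding rat often needs more force before the animal flinches, so that set can make normal skin seem numb.

Similarly, a mutation that partly rescues heat-sensitive worm embryos can look inactive in a clean strain at the screening temperature, possibly for lack of helper variants. Slight cooling reveals it. Both tests inherit a setting that never lets the new subject cross its threshold.

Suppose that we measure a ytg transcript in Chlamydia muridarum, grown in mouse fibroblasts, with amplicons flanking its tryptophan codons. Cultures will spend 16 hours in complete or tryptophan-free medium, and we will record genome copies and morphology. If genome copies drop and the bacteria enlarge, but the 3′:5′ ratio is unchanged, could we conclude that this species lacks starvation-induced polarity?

A treatment sufficient for some effects may fall below the threshold of another. The medium is our paw set, growth arrest the paw, and polarity the chin, so we risk inventing a species difference. As with the rat, and unlike the worms, the answer is more stress.

In C. trachomatis L2, persistence and roughly 100-fold trpRBA induction can occur in this medium without ytgCR polarity, which probably needs more severe depletion. Suspect the same here, and do not accept starvation markers as support for a negative.

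1. Record only "no polarity detected under medium-only limitation".
2. Repeat with indolmycin in tryptophan-free medium, piloting from the L2 dose of 120 µM, beside vehicle and replete controls.
3. Measure a positive control for polarity, trying ytgD:ytgA first.
4. If that ratio does not fall against controls, adjust dose and timing, and treat the negative as unresolved.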